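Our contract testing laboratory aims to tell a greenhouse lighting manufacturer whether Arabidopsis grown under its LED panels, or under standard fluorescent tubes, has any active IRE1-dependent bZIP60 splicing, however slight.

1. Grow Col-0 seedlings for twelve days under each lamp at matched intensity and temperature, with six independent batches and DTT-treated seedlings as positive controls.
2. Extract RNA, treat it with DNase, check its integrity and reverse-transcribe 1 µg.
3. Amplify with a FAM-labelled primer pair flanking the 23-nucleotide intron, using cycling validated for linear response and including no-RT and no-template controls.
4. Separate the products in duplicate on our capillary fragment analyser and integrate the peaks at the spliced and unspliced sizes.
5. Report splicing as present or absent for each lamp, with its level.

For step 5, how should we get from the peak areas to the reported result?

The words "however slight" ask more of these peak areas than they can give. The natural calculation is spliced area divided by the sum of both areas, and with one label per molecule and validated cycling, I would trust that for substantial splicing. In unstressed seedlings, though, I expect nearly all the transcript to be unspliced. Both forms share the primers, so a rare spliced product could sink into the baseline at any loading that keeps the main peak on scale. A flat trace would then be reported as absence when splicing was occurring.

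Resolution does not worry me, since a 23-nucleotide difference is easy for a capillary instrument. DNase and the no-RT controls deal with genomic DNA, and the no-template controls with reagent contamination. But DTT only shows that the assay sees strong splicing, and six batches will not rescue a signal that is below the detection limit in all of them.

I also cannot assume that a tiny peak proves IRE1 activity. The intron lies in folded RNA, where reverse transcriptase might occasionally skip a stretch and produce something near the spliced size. The same sequence can fold as DNA, so the PCR itself might do likewise. What would this assay show if given plenty of unspliced template and nothing spliced? Neither negative control answers that, since both lack amplifiable template, and a systematic artefact would reproduce nicely across batches.

I would keep the capillary assay and run that missing blank in replicate, using cDNA from an ire1a ire1b double mutant at matched input and with identical cycling. Any area at the spliced size is then background from either enzyme. To deal with sensitivity, I would also dilute known amounts of spliced RNA into mutant RNA, which gives both a detection limit and a standard curve. If seeing the small peak means saturating the large one, the level should be given as copies per microgram instead of a percentage.

Step 5 then subtracts the background from each sample and calls splicing only above a preset threshold, such as three standard deviations over the blank mean. Anything lower is reported as "not detected above background", with the limit stated.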